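Dear Student,

A tool that eventually reaches nearly every cell may have reached few when you need it. After a heart attack in mice, a reporter for activated fibroblasts initially leaves most of them dark, probably because it is slower than the protein it tracks. Sorting then puts activated cells in both samples and dulls the comparison, however well the reporter performs later.

That brings me to your question.

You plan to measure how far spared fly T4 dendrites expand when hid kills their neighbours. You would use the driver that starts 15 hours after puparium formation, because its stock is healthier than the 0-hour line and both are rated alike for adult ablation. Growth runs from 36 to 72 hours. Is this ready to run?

Your rating, too, comes from the wrong age, and whatever escapes until then can keep acting. Neighbours awaiting removal are your dark fibroblasts. They probably still restrain growth, so expect to underestimate expansion. Heart researchers can sometimes harvest later, but you can't postpone dendrite growth.

So, not yet. Hid removal takes days, and your driver may leave half the membrane signal at 72 hours, whereas the earlier one leaves about a quarter by 48. Image both with membrane GFP at 36, 54 and 72 hours, normalising to neuropil stain and same-stage controls. Let loss across those hours decide, provided layers and input targeting stay normal.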